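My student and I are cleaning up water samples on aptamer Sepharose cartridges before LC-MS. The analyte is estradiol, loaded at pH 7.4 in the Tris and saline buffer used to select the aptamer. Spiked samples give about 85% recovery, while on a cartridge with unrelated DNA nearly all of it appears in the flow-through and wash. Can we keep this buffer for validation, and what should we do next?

Yes, keep your buffer. The medium needs rethinking when a DNA sorbent is used for a divalent metal such as lead. At low salt, those cations cling to the negatively charged backbone whatever the sequence, and loading and washing in magnesium chloride serves to suppress that. Estradiol is uncharged at pH 7.4, so this attraction is absent. Your unrelated DNA cartridge also shows that little sticks by other routes. The selection buffer remains the sensible choice, since it supports the fold that binds your analyte.

Proceed with ordinary validation:

1. Adjust samples to that buffer and retain your present wash and elution.
2. Extract blanks and replicate spikes at low, middle and high concentrations on several days.
3. Calculate recovery as 100 × (amount found − amount in the unspiked sample) / amount added.
4. Compare extracts spiked after cleanup with solvent standards to assess ion suppression.
5. Establish the quantification limit, breakthrough load and carryover.

If these meet your laboratory's criteria, start on the real samples.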